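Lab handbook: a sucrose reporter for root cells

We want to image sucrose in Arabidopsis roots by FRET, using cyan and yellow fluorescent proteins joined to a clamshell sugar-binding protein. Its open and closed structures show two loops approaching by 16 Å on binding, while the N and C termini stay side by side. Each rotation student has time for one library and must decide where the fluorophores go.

1. Fuse the fluorophores to the termini of the intact protein. Closure can probably reorient them, changing FRET without separating them, whereas two bulky loop insertions may spoil folding or closure.
2. Cross every native and circularly permuted donor with every such acceptor. Permutation changes the attachment angle, and good pairings are hard to predict.
3. Record spectra with and without sucrose. Keep clones whose two peaks reproducibly move oppositely, since that indicates altered transfer.
4. Try exposed loops away from the pocket if nothing responds, because the evidence favouring termini is limited.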